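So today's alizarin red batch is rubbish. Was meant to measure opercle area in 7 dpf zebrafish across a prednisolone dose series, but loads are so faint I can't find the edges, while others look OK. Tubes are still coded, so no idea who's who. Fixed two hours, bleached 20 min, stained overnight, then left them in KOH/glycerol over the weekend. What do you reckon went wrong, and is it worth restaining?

Most likely the weekend in KOH leached the stain, though prednisolone reduces mineralisation, so some faintness could be real. Have a colleague check your faint/OK scores against the code. Faint vehicle controls point to processing, while a dose trend suggests biology. Acidic fixative or uneven bleaching are the other suspects.

It's worth restaining. Image everything first, wash out the glycerol, and try a few in fresh 0.01% alizarin in 0.5% KOH for a few hours to overnight. If the edges return, restain every tube identically, clear briefly and image that day. Try the rhodamine channel too, as fluorescence often reveals edges that brightfield misses.

If controls stay faint, repeat with an hour in fresh, neutral PFA and minimal bleaching, since restaining can't replace lost mineral.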